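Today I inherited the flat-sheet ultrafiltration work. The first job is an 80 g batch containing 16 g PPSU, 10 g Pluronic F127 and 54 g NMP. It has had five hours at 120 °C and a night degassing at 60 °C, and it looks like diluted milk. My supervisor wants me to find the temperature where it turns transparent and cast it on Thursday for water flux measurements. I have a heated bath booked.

That works out to 20 wt.% PPSU and 12.5 wt.% additive, which is two-phase anywhere between 20 °C and boiling. Heat favors separation, so I'm cancelling the bath. What I need is a sealed spell at about −16 °C to homogenize it, followed by an unheated return to 20–25 °C. Because it is slow to separate again, I can cast it as soon as it is clear and fluid, using room-temperature glass and blade. Overnight chilling is only my first estimate, so I'll leave time for a longer hold.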